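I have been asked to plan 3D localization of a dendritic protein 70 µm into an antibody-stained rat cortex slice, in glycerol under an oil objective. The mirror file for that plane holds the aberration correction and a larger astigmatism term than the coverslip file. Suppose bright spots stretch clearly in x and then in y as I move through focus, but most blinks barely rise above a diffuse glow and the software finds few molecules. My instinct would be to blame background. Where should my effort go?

I would suspect lost z encoding if I were carrying coverslip astigmatism deep into this tissue and the spots stayed round. The answer then would be to keep the correction and raise the amplitude according to simulations.

Here the amplitude is already raised, and bright spots elongate clearly, so their shapes still report z. The other blinks are buried in fluorescence, which hinders both detection and correction this deep in stained slices. More astigmatism cannot remove that light. I will leave the amplitude alone and treat this as the background problem it appears to be.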